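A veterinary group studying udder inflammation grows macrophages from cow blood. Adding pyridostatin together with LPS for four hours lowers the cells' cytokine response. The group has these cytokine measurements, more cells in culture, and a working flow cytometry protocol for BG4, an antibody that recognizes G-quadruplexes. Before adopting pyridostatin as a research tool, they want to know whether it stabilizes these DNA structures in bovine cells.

BG4 reports the G-quadruplexes present at fixation and keeps no record of those that existed earlier. The design follows from asking what can change that final amount.

Call the signal in vehicle-treated cells B. Let P be the change caused by pyridostatin alone, L the change caused by LPS alone, and I any further change that arises when they are combined. The four possible samples then read as follows.

- Vehicle gives B.
- Pyridostatin gives B + P.
- LPS gives B + L.
- Both together give B + P + L + I.

The group wants P. Copying the cytokine assay means subtracting the third sample from the fourth, which yields P + I. This works only if I is near zero.

In mouse macrophages, LPS given with or before pyridostatin can make I negative enough to cancel essentially all of P, although co-treatment still suppresses cytokines. The reason is unsettled. Stabilization may halt transcription and so remove the single-stranded DNA from which quadruplexes fold. Whatever the cause, subtracting the first sample from the second isolates P, which leads to this procedure.

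1. Select a dose that leaves cells viable with LPS present, because LPS can lower their tolerance.
2. Give unstimulated cells vehicle or pyridostatin, matching the cytokine assay's cells, dose and four-hour exposure.
3. Measure BG4 fluorescence per cell with identical settings.
4. Calculate R = treated mean / vehicle mean, which equals 1 + P/B, in each of three independent experiments.
5. Take R consistently above one as support for stabilization.

Evidence for the cancellation comes from a single mouse line, so cattle may differ. Pilot all four conditions and estimate I as (both − LPS) − (pyridostatin − vehicle). Because R contains no information about I, it cannot show that quadruplexes remain elevated during co-treatment. Nor does it prove that they cause the cytokine drop.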